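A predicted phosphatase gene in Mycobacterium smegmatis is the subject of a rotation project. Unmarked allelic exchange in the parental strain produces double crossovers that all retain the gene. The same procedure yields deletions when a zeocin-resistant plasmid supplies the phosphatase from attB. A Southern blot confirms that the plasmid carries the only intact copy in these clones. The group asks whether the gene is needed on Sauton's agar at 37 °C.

**1. Do these findings answer the group's question?**

No. Cells capable of growing without the phosphatase might still be missed because they arise rarely, compete badly or tolerate sucrose poorly. Every deletion clone obtained so far still contains the gene.

**2. How can growth without it be tested?**

Try trading the resident plasmid for an empty one. Give a deletion clone a kanamycin-marked attB vector, either empty or encoding the phosphatase, using matched DNA amounts. Select on Sauton's agar at 37 °C with kanamycin and no zeocin, long enough for slow growth. Find colonies that have lost zeocin resistance, and exclude any surviving gene copy in the presumed nulls by PCR and Southern blot. Express each yield as verified swaps per microgram.

**3. What would each result mean?**

Similar yields show that the gene is dispensable on this medium, and the empty-vector clones are the desired mutant. Success with the phosphatase vector alone strongly supports a requirement. Very infrequent nulls should be sequenced for suppressors. Failure with both leaves the question open for regulated depletion.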